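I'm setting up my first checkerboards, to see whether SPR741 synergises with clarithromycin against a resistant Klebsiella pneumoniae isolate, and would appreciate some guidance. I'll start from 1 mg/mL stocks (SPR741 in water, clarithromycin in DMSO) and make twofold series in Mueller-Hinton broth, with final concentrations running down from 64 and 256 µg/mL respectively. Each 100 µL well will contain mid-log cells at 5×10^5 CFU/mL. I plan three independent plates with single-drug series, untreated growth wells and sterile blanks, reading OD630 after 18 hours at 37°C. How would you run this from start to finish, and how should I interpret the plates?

Change the clarithromycin stock first. At 1 mg/mL, your top wells would contain 25.6% DMSO, followed by 12.8% and 6.4%, enough to inhibit or stress Klebsiella and distort apparent synergy.

Use 25.6 mg/mL if it dissolves, or lower the top concentration, keeping DMSO at 1% throughout. Check for precipitation in broth and add solvent-only growth controls. Cross the two dilution series using 25 µL of each at fourfold final strength, add 50 µL of cells at 10^6 CFU/mL, and incubate as planned.

Subtract blanks and read MICs at 90% inhibition or more. For wells along the inhibition boundary, sum each drug's concentration divided by its MIC alone. Reproducible sums of 0.5 or less indicate synergy, above 4 antagonism, and anything between no interaction.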